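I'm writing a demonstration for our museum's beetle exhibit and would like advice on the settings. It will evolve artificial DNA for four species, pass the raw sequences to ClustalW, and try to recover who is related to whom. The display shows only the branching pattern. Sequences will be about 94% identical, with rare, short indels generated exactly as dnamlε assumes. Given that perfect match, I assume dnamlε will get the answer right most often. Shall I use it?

Matching the evolutionary model won't protect you from the aligner. Even with sequences this close, ClustalW introduces enough error, conceivably by lining up unrelated bases, to leave dnamlε tied with or just behind an analysis that treats gaps as unknown. Its benefit survives when relative branch lengths count toward the score, but your visitors will see only the branching pattern.

Keep ClustalW, code every gap as missing data, and drive the beetle display from an ordinary maximum-likelihood substitution tree.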